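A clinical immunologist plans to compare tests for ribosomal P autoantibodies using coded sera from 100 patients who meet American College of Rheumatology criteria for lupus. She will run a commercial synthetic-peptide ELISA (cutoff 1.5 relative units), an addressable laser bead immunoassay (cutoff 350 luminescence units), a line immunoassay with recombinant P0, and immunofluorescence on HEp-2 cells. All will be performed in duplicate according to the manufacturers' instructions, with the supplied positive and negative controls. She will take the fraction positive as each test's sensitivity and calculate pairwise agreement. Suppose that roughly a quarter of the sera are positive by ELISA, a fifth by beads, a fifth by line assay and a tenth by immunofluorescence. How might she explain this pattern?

If I picture myself as an anti-P antibody, I survive storage, dilution and incubation comfortably, and what matters is the target I meet. In the ELISA or on a bead, I find densely packed antigen, can hold on with both arms, and survive the washes. On the strip, recombinant P0 offers me the same shared C-terminal epitope. In a fixed HEp-2 cell, that epitope may be altered or less accessible, and even when I bind, my diffuse glow must be recognised against other lupus antibodies.

Could unrelated IgG stick to the ELISA well and pass the cutoff? It could, and kit controls would not exclude that. However, the ELISA's lead is only about five sera, which ordinary cutoff differences could explain. Even if all five were false, two other assays would still detect twice as many as immunofluorescence.

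I would explain the pattern as broadly comparable solid-phase assays detecting anti-P in a plausible 20 to 25% of lupus patients, with immunofluorescence less sensitive because of epitope presentation and masking. I would expect discordance mainly among weak sera. These fractions are sensitivities for lupus, and calling the ELISA better would require non-lupus sera to establish specificity.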